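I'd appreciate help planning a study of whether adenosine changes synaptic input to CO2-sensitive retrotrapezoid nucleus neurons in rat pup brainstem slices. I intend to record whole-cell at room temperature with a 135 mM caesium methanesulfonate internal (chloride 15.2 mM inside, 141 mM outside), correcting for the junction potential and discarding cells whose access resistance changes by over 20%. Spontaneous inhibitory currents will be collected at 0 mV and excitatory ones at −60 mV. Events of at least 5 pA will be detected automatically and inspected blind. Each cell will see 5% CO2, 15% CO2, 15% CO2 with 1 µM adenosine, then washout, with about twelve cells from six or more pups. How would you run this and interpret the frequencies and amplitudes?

Let's first check whether the voltages separate the inputs. With 15.2 mM chloride inside and 141 mM outside, we get a reversal potential of about −57 mV. At −60 mV the driving force is only about 3 mV, so an inhibitory conductance of roughly 0.5 to 1 nS gives 2 to 3 pA, below our threshold. Bicarbonate permeability or imperfect dendritic clamp could let a few large events through, but they are unlikely to dominate. At 0 mV, glutamatergic currents are near reversal, while chloride currents are outward with a 57 mV driving force. We can confirm the separation in a few cells with CNQX at −60 mV and bicuculline plus strychnine at 0 mV.

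We also need to identify our neurons before caesium blocks the potassium channels involved in CO2 sensing. Recording the firing response in cell-attached mode before breaking in handles that. The surrounding network remains free to respond to CO2.

We would then run the sequence as planned, allowing dialysis to settle and analysing equal, stable periods of a few minutes at each potential. Comparing 5% with 15% CO2 gives us the CO2 effect. Comparing adenosine with the flanking 15% periods gives us the drug effect, with recovery arguing against rundown.

A reversible fall in frequency with unchanged amplitude would indicate reduced input of that type, consistent with a presynaptic action. Smaller amplitudes could reflect a postsynaptic change or loss of large spike-driven events, and could lower the detected frequency too. Since these are spontaneous currents, we would need miniature recordings in tetrodotoxin to place the effect at the terminals.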